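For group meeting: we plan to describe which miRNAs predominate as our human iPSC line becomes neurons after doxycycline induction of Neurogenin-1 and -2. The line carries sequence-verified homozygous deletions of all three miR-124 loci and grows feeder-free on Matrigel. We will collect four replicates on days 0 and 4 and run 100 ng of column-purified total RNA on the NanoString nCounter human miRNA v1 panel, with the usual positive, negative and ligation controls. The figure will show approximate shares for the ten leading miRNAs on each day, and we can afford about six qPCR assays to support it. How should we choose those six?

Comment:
Our figure makes a claim about abundance within each day, so we need to ask what would make one miRNA outcount another without being more plentiful. Spending an assay on miR-124 is tempting, but all three loci are verifiably gone, and any counts from that probe would be background or cross-reaction. Its absence could reshape the day 4 profile considerably, though, so we should not order assays from expectations about wild-type neurons.

The two days also differ in cell size and RNA content, which affects how much miRNA sits in 100 ng. That would matter for copies per cell, but largely cancels in shares calculated within a sample. Matrigel could contribute a little mouse RNA, yet that is unlikely to rival the leading species from a well full of cells.

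The probes themselves are harder to dismiss. Each miRNA is tagged by its own bridged ligation, with an efficiency that depends on sequence and on how faithfully its 3′ end matches the design. The ligation controls show that the reaction worked, but cannot put different targets on one scale. A severalfold bias would repeat neatly across all four replicates and still reorder our top ten. This early panel also includes entries since recognized as tRNA fragments, such as miR-720 and the miR-1274 pair, which we should leave out of the denominator. Ordinary relative qPCR would confirm changes between days while leaving the shares untested, because its assays have their own unequal responses.

We will therefore run the panel first and choose the three largest genuine miRNAs on each day, moving down the list where they overlap and avoiding near-identical family members that qPCR cannot separate. Each assay gets a standard curve of quantified synthetic RNA taken through reverse transcription, so that we can compare copy numbers across targets. We are fairly confident this will establish which of the leaders predominate, and the figure will label its percentages as shares of panel counts.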